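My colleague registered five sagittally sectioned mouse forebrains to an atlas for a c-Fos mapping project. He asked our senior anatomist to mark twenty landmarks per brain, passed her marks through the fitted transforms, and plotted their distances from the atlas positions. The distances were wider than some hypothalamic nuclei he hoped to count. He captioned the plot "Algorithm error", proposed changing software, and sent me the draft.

My review said that the plot cannot yet justify a change. Each distance also contains the anatomist's error, which may exceed the program's severalfold. In that case, better software would produce nearly the same plot. Asking her to mark again would only establish her repeatability.

I recommended adding a sixth brain made from the atlas itself. He should reslice it at his cutting angle and spacing, vary the contrast, and apply saved random rotations and shifts, starting with limits of 2.5° and 10 pixels, plus warps from his real registrations. The program should process it with identical settings, and she should annotate it unregistered and blind, finding the sections unaided.

Writing G and T for the true and fitted mappings, a for a landmark, s for its true section position and h for her mark, he should plot annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a|, noting that simulation favours the program. His original plot belongs beside these, recaptioned as combined error. If it far exceeds her error, he should examine the overlays for misregistration.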